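## RNA can mimic R-loops on S9.6 blots

In practical experience, kit-purified bacterial genomic DNA can give a strong S9.6 dot-blot signal that resists RNase H but is sensitive to RNase III. It comes from double-stranded or folded RNA that survives a reduced RNase A step. The antibody binds this RNA as well as DNA:RNA hybrids.

In the same experience, this background is especially strong in R-loop-prone *E. coli* lacking topoisomerases I and III, when RNase HI is not overproduced. A dark mutant spot beside a faint rescued one could therefore reflect hybrids, RNA or both, so rescue in vivo does not identify the signal as hybrid.

One untested explanation for the strain difference is that R-loops generate structured rRNA fragments. Sick cells might instead carry more ordinary RNA into the preparation. The digests below apply either way.

## Digest with RNase III before comparing strains

This recipe is recommended, although it has not been compared with alternatives.

1. Prepare two 300 ng aliquots of each DNA sample in RNase III buffer.
2. Add 2 U of RNase III to both and 0.8 μg of RNase HI to one.
3. Incubate for 3 hours at 37°C.
4. Extract with phenol/chloroform, precipitate with ethanol and blot equal amounts on one membrane.

Count only the signal that the added RNase HI removes.

## Check before omitting RNase III

To omit RNase III, first compare a mock digest, RNase H alone and both enzymes for each strain, processed identically. Include a known hybrid, which RNase H must erase, and double-stranded RNA, which it must spare. If adding RNase III lowers the signal further, use it on every sample. If RNase H alone leaves every sample blank, that control suffices for those strains and that extraction method. Never count signal that survives both enzymes. This check detects contaminating RNA but does not reveal its source.

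## Where the RNA background matters

The bacterial experience comes from *E. coli* K12 extracted with half the usual RNase A. That reduction may increase carryover, but do not assume that full doses or other species are safe. Double-stranded RNA also disturbs S9.6 mapping in yeast.

Contamination does not mean hybrids are absent. After RNase III, the topoisomerase mutant retains true hybrid signal, which RNase HI overproduction lowers. Rescue also remains good evidence of hybrid involvement in antibody-free readouts, such as DNA copy number.

For S9.6 blots, unless RNase H alone clears every sample, digest them all with RNase III and compare only the RNase H-sensitive signal.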